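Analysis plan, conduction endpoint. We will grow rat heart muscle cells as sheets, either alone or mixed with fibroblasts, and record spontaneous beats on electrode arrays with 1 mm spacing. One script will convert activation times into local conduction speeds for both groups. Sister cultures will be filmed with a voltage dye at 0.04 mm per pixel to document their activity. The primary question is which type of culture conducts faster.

We will accept a ranking only if it persists toward finer spacing. We will downsample both groups' movies stepwise to 1 mm, redetect activation times T each time, and plot speed, 1/|∇T|, against spacing. Crossing curves will be reported as a scale-dependent ranking.

Identical arrays do not ensure equal bias. If fronts wind around fibroblasts, coarse sampling averages differently oriented gradients, which partly cancel. Those waves look straighter and faster, so the slower culture could appear to win. Straight fronts on the array cannot exclude this, because the same averaging hides the bends.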